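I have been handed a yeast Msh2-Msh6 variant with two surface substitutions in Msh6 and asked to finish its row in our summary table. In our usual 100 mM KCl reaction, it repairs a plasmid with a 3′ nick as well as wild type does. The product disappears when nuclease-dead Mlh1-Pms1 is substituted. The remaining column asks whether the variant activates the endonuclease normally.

I can't write "yes" yet. The dead-nuclease control shows that repair needs Mlh1-Pms1, but 100 mM KCl can still completely hide an activation defect. I'll run variant and wild type at 100 and 140 mM total KCl, counting storage buffers, and match those totals between repair and direct nicking assays. If wild type weakens, I'll use the highest concentration that preserves it. At each concentration I'll calculate (variant − background)/(wild type − background) from three experiments. A ratio that drops with rising salt means a defect, while a steady one still needs genetic confirmation.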